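A protein can be correctly made and addressed, yet never reach its workplace. One fluorescent NADPH sensor functions when purified, but fails to accumulate in mitochondria despite a suitable targeting peptide. Shortening the linker between its halves permits delivery, for reasons still unknown.

Such failures can masquerade as inactivity. Removing calcium releases ATP through the channel CALHM1 but not detectably through its relative CALHM6, probably because the latter stays inside the cell. A comparison of function may thus really compare access.

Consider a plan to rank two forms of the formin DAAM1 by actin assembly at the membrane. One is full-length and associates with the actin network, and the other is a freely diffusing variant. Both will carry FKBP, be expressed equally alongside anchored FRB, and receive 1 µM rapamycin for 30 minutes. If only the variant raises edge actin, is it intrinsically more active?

As with the two sensors, identical tags need not give equal delivery. Full-length DAAM1 corresponds to CALHM6: little reaches the surface, in this case probably because actin retains it. Its activity would be underestimated, and the ranking unsupported.

The protein needs no redesign, but it does need releasing. Treat both sets of cells with 1 µM rapamycin and 500 nM latrunculin A for about 15–20 minutes. When actin nodes and membrane recruitment are visible, wash three times in warm rapamycin-containing medium and image immediately. Compare regrowth at similar membrane levels of each fusion, including pulsed controls without rapamycin.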